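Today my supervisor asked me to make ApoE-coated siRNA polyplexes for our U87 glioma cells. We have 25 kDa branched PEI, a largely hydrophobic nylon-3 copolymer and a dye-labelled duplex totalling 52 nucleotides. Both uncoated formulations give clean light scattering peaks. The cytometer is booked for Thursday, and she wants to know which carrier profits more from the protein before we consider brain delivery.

The decision that matters most is to keep polysorbate 80 out. It secures ApoE to solid nanoparticles, yet here it could cost me nearly all uptake while improving protein binding and leaving size and zeta potential unremarkable.

Two wells require 100 pmol siRNA, so PEI at N/P 7 comes to 100 × 52 × 7 × 43 pg, or 1.57 µg. The copolymer needs its own ratio and mass per protonatable unit. After 30 minutes in 10 mM HEPES, pH 7.2, I will put ApoE straight in at 12.5 µg/mL for a room-temperature hour.

Wednesday's serum-free dosing will include uncoated particles in equal volumes and siRNA alone. After 24 hours I will quench with trypan blue, particularly because the copolymer sticks to cells. I predict that PEI will barely move and the copolymer will gain substantially, but I want knockdown data before choosing.

Receptor involvement is unproven, so competition with receptor-associated protein comes next. I should also tell her that better uptake in culture may bring no improvement in brain delivery.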